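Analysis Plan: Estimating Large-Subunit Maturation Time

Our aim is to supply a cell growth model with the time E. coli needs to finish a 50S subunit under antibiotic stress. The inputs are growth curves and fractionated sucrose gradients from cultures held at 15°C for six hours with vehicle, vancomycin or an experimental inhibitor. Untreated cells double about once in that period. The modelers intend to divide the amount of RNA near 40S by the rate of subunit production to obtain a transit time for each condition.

Pool divided by flux gives a transit time only for a steady pool that actually becomes product. Here the 40S region may contain something else. Prolonged cold exposure to vancomycin can populate it, perhaps because cells lyse, so the calculation could assign an assembly delay to a wall-synthesis inhibitor. This behavior is not well characterized, and we will test each condition separately.

We will label with [14C]-uridine from the moment of treatment and fractionate at about 4 minutes, 1 hour and 6 hours, adding an erythromycin arm to represent indirect effects. Culture density and extracellular RNA will be logged. Once lysis or a vancomycin peak is evident, that time point will be excluded from fitting.

Retained pools must show unprocessed 23S rRNA and factors such as DeaD, assessed against vehicle. We will then wash the cells, supply a 1000-fold excess of unlabeled uridine, and estimate recovery time from the transfer of counts into mature particles over three hours. A vehicle chase will account for roughly 30 minutes of continuing incorporation. Material that arrives only late and fails to mature will receive no transit time.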